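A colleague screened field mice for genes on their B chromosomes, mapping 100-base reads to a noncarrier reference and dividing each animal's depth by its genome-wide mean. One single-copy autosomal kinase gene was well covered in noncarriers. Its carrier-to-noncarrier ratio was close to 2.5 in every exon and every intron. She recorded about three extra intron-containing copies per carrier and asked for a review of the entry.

Her entry is sound. Coverage becomes ambiguous when the excess is restricted to exons, because retrocopies and complete copies with introns too divergent to align then look alike. Here the introns rise just as much as the exons, so the extra introns are present and their reads are aligning. Intronless copies would not produce that pattern.

The usual calculation applies: 2 × 2.5 − 2 gives about three extra copies. She can keep the entry as written, with no need for long reads or splice-aware realignment to establish that the copies contain introns.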